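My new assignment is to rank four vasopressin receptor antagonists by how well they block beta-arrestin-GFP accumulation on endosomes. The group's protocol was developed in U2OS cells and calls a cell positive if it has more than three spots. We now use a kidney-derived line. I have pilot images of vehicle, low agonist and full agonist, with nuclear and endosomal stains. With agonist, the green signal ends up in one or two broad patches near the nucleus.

I should rank these compounds on total patch area and patch-to-cytoplasm intensity. The inherited cutoff would call a fully responding cell negative. Mean counts wouldn't rescue it either: they could distinguish vehicle from agonist, yet a partly blocked cell may keep a smaller, fainter patch and score the same. Here is my order of work.

1. I'll overlay the segmentation on the pilot controls, confirm that broad patches are typical, and raise any size limit that excludes them.

2. For every cell, I'll add up the patch areas and calculate mean patch fluorescence divided by mean fluorescence of the cytoplasm outside the patches. That division helps offset differences in expression. A cell with no patch has zero area and an undefined ratio, so I'll also record the share of such cells.

3. I'll commit to these readouts on morphology and controls, before any antagonist p-value can sway me.

4. For each measure, I'll calculate control separation as (median₁ − median₂)/√(MAD₁² + MAD₂²). The groups are full agonist and vehicle, and each MAD is 1.4826 times the median absolute deviation across wells. Low agonist should land between them. Support for this approach is narrow and comes from tagged parkin, so that check matters for arrestin.

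5. I'll run a time course. These cells may recruit more slowly than U2OS, and a compound may merely delay the response.

6. I'll test several doses of each antagonist, with and without agonist, on independent plates, and report area, ratio and counts together.

Smaller, dimmer patches at similar counts would support less recruitment at the time sampled. Before believing the ranking, I'll check nuclei per well for toxicity and look at the endosomal channel, since a compound that changes how endosomes cluster could change area too.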